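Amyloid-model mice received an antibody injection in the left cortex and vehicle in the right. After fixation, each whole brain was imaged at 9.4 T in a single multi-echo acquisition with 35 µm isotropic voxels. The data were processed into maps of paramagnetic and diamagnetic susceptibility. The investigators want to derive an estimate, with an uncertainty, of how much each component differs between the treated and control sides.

The usual approach is to subtract regional means, and its flaw is that any difference in measurement bias stays in the answer. Whether that matters follows from how the maps are formed.

Tissue sources perturb the magnetic field, and each voxel records the summed complex signal of the water within it. DECOMPOSE-QSM uses the signal's evolution across echoes to estimate paramagnetic susceptibility, PCS, and diamagnetic susceptibility, DCS. The estimates therefore depend on voxel width as well as tissue. In fixed amyloid mouse cortex, widening voxels from 30 to 90 µm increases mean PCS while decreasing |DCS|. Simple cancellation would reduce both, whereas this shift can imitate added iron.

For either component, write the measured mean as M = T + b(h), where T is the tissue value and b(h) is the offset associated with voxel width h. The difference between sides is then

d = T(left) − T(right) + b(h_left) − b(h_right).

Unequal widths would call for cropping the finer k-space and repeating the reconstruction. Here both hemispheres come from one 35 µm acquisition, so h_left = h_right and the mismatch term vanishes. Ordinary paired subtraction is appropriate.

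1. Draw mirrored cortical regions, excluding vessels, needle tracks and artifacts by the same rules.
2. Calculate mean PCS and mean |DCS| on each side.
3. For each component, subtract right from left to obtain one d per mouse.
4. Across n mice, calculate the mean of d and its standard deviation, s.
5. If the differences are roughly normal, report mean(d) ± t × s/√n, where t is the 97.5th percentile of Student's distribution with n − 1 degrees of freedom.

This gives a 95% confidence interval for the difference between sides as measured at 35 µm. Attributing that difference to amyloid or iron still requires staining, because neither component is chemically specific.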